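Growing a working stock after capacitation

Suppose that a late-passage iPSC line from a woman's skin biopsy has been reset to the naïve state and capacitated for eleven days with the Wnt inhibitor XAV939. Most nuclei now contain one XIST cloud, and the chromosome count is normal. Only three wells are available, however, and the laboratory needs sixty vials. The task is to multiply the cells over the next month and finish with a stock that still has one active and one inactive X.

The outcome depends chiefly on the expansion medium, and E8 is the one to use. It is tempting to maintain Wnt inhibition with XAF (XAV939, Activin A and FGF2), yet silencing decays faster in that medium, for unknown reasons. Expect roughly a quarter of cells to erode within three weeks in XAF, against about a tenth in E8. Longer culture in XAF can abolish XIST altogether.

Bank some cells first, and feed the rest daily with E8 on Geltrex under 5% oxygen. Follow XIST by qPCR, and examine XIST, XACT and H3K27me3 in individual nuclei at the start, near three weeks and at freezing. Coincident XIST and H3K27me3 domains mark an inactive X. An eroded nucleus has lost both and expresses XACT from both chromosomes. Biallelic XACT alone is inconclusive, because it can linger after inactivation.

Freeze early, since E8 neither prevents erosion indefinitely nor undoes it. These expectations derive from a single line, so test another by growing sister cultures in each medium. The finished stock will also lack most imprints.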